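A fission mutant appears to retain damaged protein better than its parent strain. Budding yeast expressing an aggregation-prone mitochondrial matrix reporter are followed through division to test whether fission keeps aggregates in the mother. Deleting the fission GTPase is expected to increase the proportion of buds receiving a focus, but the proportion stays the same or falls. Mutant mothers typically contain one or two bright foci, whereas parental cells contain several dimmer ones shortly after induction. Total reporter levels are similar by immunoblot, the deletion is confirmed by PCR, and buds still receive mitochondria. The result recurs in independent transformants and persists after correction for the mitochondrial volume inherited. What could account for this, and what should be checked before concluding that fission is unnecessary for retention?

The likeliest explanation is that the deletion changes mitochondrial shape as well as fission. In dnm1Δ, unopposed fusion produces nets that concentrate aggregates in the mother, which can mask or reverse a retention defect. Fewer foci mean fewer chances to enter a bud, and larger ones probably move less. Correcting for mitochondrial volume removes neither effect, because aggregates are unevenly distributed. Another possibility is that buds inherit reporter that is diffuse or too dim to score.

The checks, starting with the most informative, are:

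1. Test dnm1Δ fzo1Δ, which lacks fission but stays tubular, keeping dnm1Δ as a morphology control. Delete DNM1 first to preserve mitochondrial DNA, and confirm the shape by imaging. Adding dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, probes residual clustering through the matrix, although Mgm1 also shapes cristae.
2. Calculate transmission per focus, and compare mothers matched for starting focus number and brightness.
3. Track focus number, mobility and distance from the neck, noting whether foci occupy nets or tubules. Confinement even of small foci points to network geometry.
4. Measure the bud's share of total and aggregated fluorescence, and compare soluble and pellet fractions, since equal expression need not mean equal aggregation.
5. Shorten induction to obtain comparable foci, or inactivate fission with a conditional allele after foci form.

Slower clustering and more inheritance in the tubular mutants would support a role for remodeling, though not fission alone, since they also lack fusion. Normal clustering and retention would argue that fission is dispensable. The present result shows only that cells without fission can keep visible foci in the mother, possibly by a different route from the parent.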